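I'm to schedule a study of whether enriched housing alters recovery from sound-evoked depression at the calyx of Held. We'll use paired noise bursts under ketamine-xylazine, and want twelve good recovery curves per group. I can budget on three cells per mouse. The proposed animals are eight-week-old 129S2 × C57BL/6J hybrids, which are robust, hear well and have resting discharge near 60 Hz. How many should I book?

Twelve divided by three assumes that every cell gives me an effect to follow. But I'd be adding activity to something already active, and an input tends to look ineffective when there's an internal supply. I remember this from tobacco lysate, which incorporates azido-phenylalanine into protein even without the enzyme added for that purpose. Host enzymes probably do the job, so the added one may have little to show.

My internal supply is spontaneous firing. It probably holds hybrid synapses in a depressed state, and sound depresses them very little further. Four mice per group would buy me nearly flat curves, and I could miss a real housing effect.

So I'll request pure C57BL/6J, with less than half the spontaneous rate, and schedule hearing checks and recordings within days 30–60. Cells under 20 Hz will tell me most, and only a third to a half will qualify. Twelve therefore means 24–36 recordings, or 8–12 mice per group. I'll book twelve each, log every cell's rate in case housing shifts it, and check that the first quiet controls drop to around 60% and recover with a time constant near 200 ms.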